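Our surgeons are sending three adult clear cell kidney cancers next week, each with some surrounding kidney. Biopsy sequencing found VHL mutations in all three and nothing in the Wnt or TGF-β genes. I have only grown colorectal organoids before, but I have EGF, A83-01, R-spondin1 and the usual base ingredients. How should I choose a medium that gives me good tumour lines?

Most people would first remove EGF to suppress contaminating normal cells, expecting VHL-deficient cells to supply their own ligands. Unfortunately, that usually stops the cancer growing too. Keep EGF at 50 ng/mL and leave out A83-01 and R-spondin1, which help normal kidney but are generally dispensable for these cancers.

Let a side-by-side test decide. Seed both tissues equally, with all supplements or with one missing. At a fortnight, divide each organoid count by its own all-supplement control. A useful omission reduces the kidney ratio and holds the cancer ratio around one.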